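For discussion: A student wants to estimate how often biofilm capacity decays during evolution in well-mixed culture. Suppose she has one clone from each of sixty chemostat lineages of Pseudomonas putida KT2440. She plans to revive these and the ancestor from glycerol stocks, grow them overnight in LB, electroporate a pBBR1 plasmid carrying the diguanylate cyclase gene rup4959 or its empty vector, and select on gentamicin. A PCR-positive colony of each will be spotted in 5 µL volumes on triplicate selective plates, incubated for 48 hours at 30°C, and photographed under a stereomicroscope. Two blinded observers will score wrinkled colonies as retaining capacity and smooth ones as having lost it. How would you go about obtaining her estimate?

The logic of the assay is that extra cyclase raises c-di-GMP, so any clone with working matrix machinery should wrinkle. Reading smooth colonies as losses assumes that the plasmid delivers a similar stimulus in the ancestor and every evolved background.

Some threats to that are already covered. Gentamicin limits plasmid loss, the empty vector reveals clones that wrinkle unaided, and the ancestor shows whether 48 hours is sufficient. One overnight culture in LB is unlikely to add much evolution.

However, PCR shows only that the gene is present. It does not show that the gene and its promoter still work, and gentamicin selects only for the marker. Could a colony pass both tests and be smooth for a reason unrelated to the chemostat? It could if the plasmid changed between the stock tube and the plate. Each lineage is represented by one transformant, so all three spots would agree, and a wrinkled ancestor would vouch only for its own copy.

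On general grounds that might seem remote, since electroporation is routine for ordinary plasmids. This construct is an exception observed experimentally and not predictable from theory. Electroporation can rearrange pBBR1 plasmids carrying rup4959, while conjugation appears to deliver them intact. The evidence is limited, and neither the rate nor the mechanism is known. The likely error has a clear direction, though, because a broken cyclase makes a capable clone look as if it has lost capacity.

I would make two changes. First, use triparental mating for the ancestor and all sixty clones, with the same empty-vector controls, and score at least fifty exconjugants of each after 48 hours at 30°C. Second, cure any smooth strain and mate the plasmid in afresh. She should count a lineage as a loss only if it stays smooth.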